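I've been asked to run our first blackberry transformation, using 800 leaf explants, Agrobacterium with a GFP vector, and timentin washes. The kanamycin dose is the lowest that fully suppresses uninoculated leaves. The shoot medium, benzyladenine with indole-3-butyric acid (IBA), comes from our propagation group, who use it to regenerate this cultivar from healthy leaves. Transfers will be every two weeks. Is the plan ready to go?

People usually fret about untransformed escapes, but the kanamycin is already matched to this tissue. The weaker link is a step whose whole track record comes from gentler conditions than mine. Success there can badly overstate success in the few cells that come through treatment and selection. The propagation group's results tell me about healthy blackberry leaves, so I might commit all 800 explants and harvest nothing except glowing callus.

I can't say that blackberry will behave this way. At least one grapevine does, for reasons unexplained, and there more IBA is no help, whereas indole-3-acetic acid (IAA) gives occasional transgenic shoots within what looks like a narrow dose range.

I'll turn the first run into a medium screen, with the explants inoculated and on kanamycin. At our usual benzyladenine level, I'll compare IBA with IAA from 0.1 to 0.5 mg/L at intervals of 0.1, alongside the current recipe. Further batches will bring each treatment to about 150 explants, enough to be likely to catch a 2% response. Every group keeps its own hormones from preculture to shoot formation, and independent fluorescent shoots per inoculated explant will decide which medium we adopt.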